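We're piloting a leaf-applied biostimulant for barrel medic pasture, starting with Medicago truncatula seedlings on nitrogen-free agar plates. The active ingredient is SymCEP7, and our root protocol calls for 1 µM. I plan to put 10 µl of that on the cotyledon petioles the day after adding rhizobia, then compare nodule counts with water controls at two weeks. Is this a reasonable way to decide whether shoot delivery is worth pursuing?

Change the concentration first, or you could reject a delivery route that works. Although 1 µM SymCEP7 adds nodules when given to the roots of plate-grown Medicago, it lowers the count when given to the petioles. The useful range there is 10 pM to 10 nM. A tenfold dilution won't get you into it, as 100 nM has no detectable effect.

Mix 10 µl of your 1 µM solution with 990 µl of sterile water to make 10 nM, and filter sterilize it. Place 10 µl on the cotyledon petioles of four-day-old seedlings, keeping the shoots off the agar. Restore the droplet to 10 µl daily for five days, and treat the controls the same way with water.

Bring the first application forward too. Expect no boost from starting a day after the rhizobia, though the evidence on that timing is slim. If you include a root treatment, leave it at 1 µM and begin about 48 hours before inoculation.

Base your pilot decision on day-14 counts from shoots given 10 nM starting at inoculation.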